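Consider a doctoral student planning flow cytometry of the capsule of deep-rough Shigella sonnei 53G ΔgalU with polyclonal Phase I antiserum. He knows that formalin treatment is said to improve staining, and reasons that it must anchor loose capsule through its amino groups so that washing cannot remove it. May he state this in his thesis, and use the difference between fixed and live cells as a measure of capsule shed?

**Separating an effect from its explanation**

He may offer anchoring as a hypothesis, but he can neither state it as fact nor calculate shedding from it. What he can assert is that this mutant binds the antiserum strongly and specifically after fixation, whereas living cells give much lower, less reproducible signals that later fixation does not restore.

His chemistry is plausible. However, formalin might instead admit antibody to polymer in the periplasm, which would brighten the cells without any capsule having been saved. Before assigning the gain to the surface, he must show that fixed cells keep out an antibody against a periplasmic protein while permeabilized cells bind it. Even that would support only the location of the signal, leaving the cross-linking unproven.

The preparation is sound whichever explanation holds. He should harvest at OD600 0.5, suspend the cells at 2 × 10^7 CFU/mL in 0.5% formalin in PBS, and agitate them overnight at room temperature before washing and staining. He should add the periplasmic control and report his results as antibody binding.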